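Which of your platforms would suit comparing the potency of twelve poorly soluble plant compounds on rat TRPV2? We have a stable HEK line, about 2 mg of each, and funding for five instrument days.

My pick would be a fluorescence plate reader with integrated liquid handling for calcium imaging, followed by automated patch clamp of the best compounds. I don't have a facility's instrument list, so ask for a FLIPR or FDSS, plus a QPatch, Patchliner or SyncroPatch.

Spend one day optimizing, two running independent 384-well repeats, and two patching the best three or four compounds. Use eight to ten concentrations in triplicate, from about 30 µM downward. Add compound first to detect agonism, then an EC80 of cannabidiol to detect inhibition. Include parental HEK cells, vehicle and cell-free wells, since plant compounds often fluoresce or move calcium independently of TRPV2.

Your 2 mg is ample, giving 500 µL of 10 mM stock at a molecular weight of 400. Solubility is the real limit, so make serial dilutions in DMSO, dilute into buffer just before use, and hold final DMSO at 0.3% or less. Use glass-coated compound plates where possible. If a curve never plateaus, report a potency limit instead of forcing a fit.

Weak agonists may give currents too small or slow to fit at room temperature. If so, manual patch with fast heating may help: sensitize with one agonist-free ramp to about 60 °C, then dose at 42 °C to speed responses. Check that each response levels off, include heated vehicle controls, and compare EC50s only under matching conditions.

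If only one instrument is affordable, take the plate reader and confirm hits by manual patch. Automated patch alone is better if many compounds interfere optically. Check precipitation and fluorescence before booking, so that neither costs you an instrument day.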